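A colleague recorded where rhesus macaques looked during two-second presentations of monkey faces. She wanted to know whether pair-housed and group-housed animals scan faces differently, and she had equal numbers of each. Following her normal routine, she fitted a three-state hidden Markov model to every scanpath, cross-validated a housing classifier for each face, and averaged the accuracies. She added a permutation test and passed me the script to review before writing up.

Fitting once and then permuting labels is customary, but it treats the fitted models as fixed, when they depend on random starting values. Another seed could change the verdict on housing, even with accuracy averaged over all the faces, and her permutations cannot show that.

My main request was that she list at least ten seeds in advance and rerun everything under each. That means refitting every model with the same number and ordering of states, cross-validating each face, and repeating the cross-validation for about 2,000 shuffles of housing labels among animals. Her paper should tabulate mean accuracy, median accuracy, shuffled accuracy and p for every seed, without favoring the best. If only some reach significance, she should describe the finding as fragile.

I also asked her to confirm that shuffled accuracy averages about 50%. A much higher figure suggests leakage, which surplus features worsen. She should start with one principal component, learning it and the scaling from training animals only, with both groups pooled.

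Evidence for this instability is narrow, so her reruns must establish how much it affects macaque data.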